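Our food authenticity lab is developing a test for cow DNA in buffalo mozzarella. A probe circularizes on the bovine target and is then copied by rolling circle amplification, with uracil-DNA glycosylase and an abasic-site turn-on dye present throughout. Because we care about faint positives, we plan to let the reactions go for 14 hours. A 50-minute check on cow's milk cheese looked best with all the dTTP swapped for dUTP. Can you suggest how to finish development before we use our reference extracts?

Revisit the complete swap before spending those extracts. It suits a 50-minute test, but the early leader is unlikely to be the brightest at 14 hours. Expect high dUTP to dominate for about 100 minutes and proportions below roughly 2% to come out ahead eventually. Tightly packed labels may dim one another, although the cause remains uncertain.

First, divide one ligation from a weakly positive cheese among six reactions. Make dUTP 0, 0.5, 1, 2, 10 or 100% of a 1 mM dUTP plus dTTP supply. Reasonable starting conditions are 1 mM of each remaining nucleotide, 50 µM dye and 20 U/mL glycosylase at 37 °C.

Next, and most importantly, follow them for the entire 14 hours. Correct each against the reaction lacking dUTP, and judge only the finishing values. Explore smaller proportions if 0.5% leads.

Finally, rerun the best proportion and its nearest alternatives in replicate, including pure buffalo controls. This behavior has not been mapped across many probes or dyes, so treat 1% as a provisional choice until you see how much it gains with cheese extracts.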